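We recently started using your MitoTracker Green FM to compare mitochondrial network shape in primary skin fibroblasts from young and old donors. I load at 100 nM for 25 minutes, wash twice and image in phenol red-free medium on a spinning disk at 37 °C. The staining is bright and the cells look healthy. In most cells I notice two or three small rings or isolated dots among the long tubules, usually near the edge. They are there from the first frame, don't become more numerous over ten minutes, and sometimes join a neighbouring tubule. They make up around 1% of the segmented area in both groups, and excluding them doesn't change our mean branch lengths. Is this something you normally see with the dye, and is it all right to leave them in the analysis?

Yes, a few rings and dots are a normal sight in fibroblasts stained with MitoTracker Green FM, and you should leave them in. Mitochondria continually divide and fuse, so even a healthy tubular network includes some short pieces, and a tubule can curl or fuse with itself to form a ring. They are easiest to see near the edge, where the cell is thin and the network is sparse.

Your observations are reassuring. Light damage typically builds up during imaging, whereas these structures are present from the first frame and stay constant in number. Joining a neighbouring tubule is also what you would expect of working mitochondria. Since they occupy about 1% of the area in both groups and don't affect mean branch length, they aren't driving your comparison, and removing them would mean discarding real parts of the network.

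Your loading conditions are within the usual range, so I'd keep them. For the rest of the study, a few habits will help:

- Apply the same segmentation method and minimum object size to every image, ideally with donor age hidden.
- Check how your software treats closed loops and dots, since skeletonisation can give them no endpoints or zero length. This matters mainly if you later report object counts or fragmentation.
- Match passage number, confluence and time since feeding, which can all shift network shape, and image young and old donors in the same session.
- Stagger the staining so that each dish is imaged at a similar time after washing. Keep imaging live, because this dye is poorly retained after fixation.
- Treat the donor as the biological replicate, either by averaging cells within each donor or by using a mixed model.

For the methods, it is enough to say that all segmented mitochondrial objects were included and that excluding rings and puncta did not change mean branch length.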